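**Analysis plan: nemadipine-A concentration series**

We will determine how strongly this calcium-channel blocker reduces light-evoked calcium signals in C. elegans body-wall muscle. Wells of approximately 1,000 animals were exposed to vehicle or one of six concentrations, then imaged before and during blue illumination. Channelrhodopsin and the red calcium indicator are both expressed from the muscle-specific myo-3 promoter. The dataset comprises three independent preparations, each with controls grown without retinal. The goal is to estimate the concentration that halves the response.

**Choice of outcome.** The primary outcome will be peak ΔF/F₀. Peaks can be misleading when motor neurons are stimulated and muscle calcium stands in for transmitter release. In that arrangement, animals with severe vesicle-loading or priming defects may respond at full height, and their impairment is better seen in the decay of a peak-normalised, two-minute trace.

In this experiment, channelrhodopsin is in the muscle itself. Light depolarises the recorded cells directly, so the response does not depend on evoked vesicle release. Its size is the quantity of interest, and no fatigue score is needed.

**Procedure.** We will subtract the illumination offset and confirm that retinal-free controls are flat. For each well, F₀ will be the mean prestimulus fluorescence, and the outcome will be the maximum of (F − F₀)/F₀. Values will be expressed as percentages of the vehicle mean from the same preparation.

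**Estimation.** We will fit a logistic curve against log concentration for each preparation and report the three half-response concentrations with their geometric mean. If inhibition never reaches half, we will report that without extrapolating.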